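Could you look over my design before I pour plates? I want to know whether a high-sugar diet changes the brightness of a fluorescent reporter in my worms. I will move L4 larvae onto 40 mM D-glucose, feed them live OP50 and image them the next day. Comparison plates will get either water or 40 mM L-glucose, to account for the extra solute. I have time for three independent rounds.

Add 40 mM sorbitol plates from the first round. Although L-glucose is not metabolized, it reacts chemically as D-glucose does and can be biologically active. If both changed your reporter, your present design could not tell you whether osmolarity was responsible.

Spread 400 µL of 1 M stock, or water, on each 10 mL plate, dry for a day and seed. Expose all four groups together for 24 hours.

From the mean signals, calculate three differences with confidence intervals. Assuming additivity, sorbitol minus water estimates the osmotic part, L-glucose minus sorbitol the nonosmotic part common to both glucoses, and D-glucose minus L-glucose the part peculiar to D-glucose.

Similar responses to all three solutes suggest osmolarity. A response to the two glucoses alone favors glucose acting without being metabolized, provided each differs directly from sorbitol. A response confined to D-glucose suggests metabolism or stereospecific recognition.

Live bacteria can consume D-glucose and sorbitol, so repeat all four groups on killed OP50. Should sorbitol be hard to interpret, bring in a chemically unrelated osmolyte.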